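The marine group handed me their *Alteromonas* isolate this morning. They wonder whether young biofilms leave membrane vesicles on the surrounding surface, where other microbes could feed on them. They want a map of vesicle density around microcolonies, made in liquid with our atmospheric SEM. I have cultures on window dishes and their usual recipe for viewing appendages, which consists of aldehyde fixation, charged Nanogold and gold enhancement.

What would a blank patch on my map mean? With this recipe, it could be bare film or film covered in vesicles too faint to recognize. Their negative charge should attract gold, but apparently that isn't enough for objects so small. I therefore need to stain the membranes themselves after enhancement.

I'll book the hood for two days and switch the dishes into pH 7.4 cacodylate (0.15 M, with 2 mM calcium chloride). They get 20 minutes of 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer. Twenty minutes of filtered 1% thiocarbohydrazide then provides anchors for half an hour of 2% aqueous osmium. After a night at 4 °C in 2% uranyl acetate, I'll finish with two minutes of 0.4% lead citrate. I must wash with water after each reagent, then image at 30 kV in 10 mg/mL glucose.

This approach rests on qualitative evidence from another species, so I'll try purified *Alteromonas* vesicles both ways and stain sterile marine medium to recognize deposits. My map will cover only material near the film.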